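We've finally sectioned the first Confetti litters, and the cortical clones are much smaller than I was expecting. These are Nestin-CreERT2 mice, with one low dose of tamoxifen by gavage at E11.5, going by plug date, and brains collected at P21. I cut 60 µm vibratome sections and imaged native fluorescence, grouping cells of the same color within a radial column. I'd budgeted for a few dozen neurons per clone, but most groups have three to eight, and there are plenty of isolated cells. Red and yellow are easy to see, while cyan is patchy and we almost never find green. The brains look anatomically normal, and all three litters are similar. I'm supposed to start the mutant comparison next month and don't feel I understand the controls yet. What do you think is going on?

Most likely you are counting pieces of clones. A P21 cortical clone often spreads over a few hundred micrometers, so one 60 µm section catches a handful of neurons or a lone cell.

Your expectation may also be high. Tamoxifen acts over the following day or so, when many radial glia are turning neurogenic and make only about eight or nine neurons each. Clones of dozens need a progenitor still dividing symmetrically. Some true singles and pairs are also expected from recombination in differentiating daughters.

To distinguish these, reconstruct 20 or so clones through ordered serial sections from two or three brains. If groups merge, it was sectioning. If complete clones have around eight neurons spanning deep and upper layers, it is timing, and your controls are fine. For larger clones, dose at E10.5, using short mating windows. If your sections are out of order, cut a spare brain serially at 100 µm.

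The colors are typical of Confetti. Nuclear green recombines rarely, and membrane cyan is dim and hard to count. Quantify red and yellow, since anti-GFP cannot separate cyan, green and yellow.

For the mutants, use littermate controls, blind counting and a fixed grouping rule, with animals as your replicates. Keep same-color clones well separated, and check one Cre-positive brain without tamoxifen for leak. Next month still looks realistic.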